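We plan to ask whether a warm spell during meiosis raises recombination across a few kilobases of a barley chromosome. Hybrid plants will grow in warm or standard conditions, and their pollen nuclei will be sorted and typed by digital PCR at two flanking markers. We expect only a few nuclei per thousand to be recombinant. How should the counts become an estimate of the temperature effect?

Begin with the two ways a nucleus can be scored as recombinant. It may carry a real exchange, with frequency r, or it may be parental and miscalled, with probability b. Neglecting the rare miscalls of true recombinants, the observed frequency is

m = r + b(1 − r).

Both r and b are small, so m ≈ r + b. Dividing the warm reading by the standard reading therefore gives (r_warm + b)/(r_standard + b), which is pulled toward one. If the true rates were 4 and 1 per thousand and b were 2 per thousand, a fourfold effect would appear as 6/3, or twofold.

Can b be that large? Over short intervals in rice pollen, false recombinants can be as common as real ones. Results vary among laboratories, and the level in barley needs its own measurement, so take the rice procedure as your starting point.

To isolate b, we need a sample in which r is zero. Pollen from the two inbred parents, mixed together, supplies all the alleles with no exchanges between them. Because b shifts between experiments, it must be measured alongside the hybrids. The procedure follows.

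1. Prepare, sort and type the parental mixture beside both hybrid samples in every run.
2. Start with about seven wells per sample and 1,000–2,000 nuclei per well. Budget for the yield in rice, where about a fifth are genotyped.
3. Pool repeated runs, aiming for about 10,000 genotyped nuclei per sample.
4. For each sample, divide recombinant calls by genotyped nuclei to obtain m.
5. Compare the mixture with the standard hybrid. If their frequencies are close, the difference is poorly determined, so type more nuclei.

Finally, substitute r ≈ m − b for each treatment, and report the temperature effect as (m_warm − m_mixture)/(m_standard − m_mixture).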